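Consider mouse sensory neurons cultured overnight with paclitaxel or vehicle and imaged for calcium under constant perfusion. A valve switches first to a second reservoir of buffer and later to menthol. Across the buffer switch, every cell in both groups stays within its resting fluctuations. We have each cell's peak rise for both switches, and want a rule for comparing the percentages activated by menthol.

Model a cell's buffer measurement as noise, with mean m and standard deviation s, plus an independent real response of size A occurring in a fraction p of cells. The population mean is m + pA, and its variance is s² + p(1 − p)A². The conventional threshold is therefore:

`T = m + pA + 3√(s² + p(1 − p)A²)`

When pretreatment makes cells respond to fluid delivery, p becomes appreciable. With p = 0.1 and little noise, T is approximately A, so agonist responses of similar size are missed. That circumstance calls for capping T at a fixed noise boundary and counting buffer responders separately.

Here, no cell leaves its resting fluctuations during the buffer switch, whichever pretreatment it received. Thus p is effectively zero, the terms containing A disappear, and T = m + 3s. The control measures only noise, so the ordinary rule applies without a cap.

Calculate buffer mean + 3 SD for each recording, count the menthol responses above it, and compare the resulting percentages across independent preparations.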